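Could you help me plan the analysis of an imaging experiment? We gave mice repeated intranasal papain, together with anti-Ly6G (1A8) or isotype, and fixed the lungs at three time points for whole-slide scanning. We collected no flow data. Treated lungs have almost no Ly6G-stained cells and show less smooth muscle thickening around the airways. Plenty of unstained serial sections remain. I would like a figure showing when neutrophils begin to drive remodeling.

Use the spare sections to find out which cells you removed. Papain provokes type 2 inflammation, in which eosinophils may express Ly6G and be lost to 1A8. Your blank stain cannot tell you what disappeared, particularly as the injected antibody can hide the epitope.

1. Stain eosinophils for major basic protein, and identify neutrophils by myeloperoxidase together with nuclear shape and absence of that eosinophil stain.

2. Count both per unit area, sampling matched regions at each time point. Calculate the percentage lost as 100 × (1 − treated density / isotype density). The eosinophil value matters most.

3. Check eosinophil Ly6G in papain-exposed animals without 1A8, since its frequency cannot be assumed. Microscopy may miss dim expression, so use flow on fresh lungs with a fluorescence-minus-one control.

4. If eosinophils are reduced, run anti-CCR3 beside its own isotype. Require intact neutrophil numbers and eosinophil removal at least matching that from 1A8.

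Preserved eosinophils, or thickening that survives their removal, would support your neutrophil figure. If both antibodies lessen thickening, label it as an effect of anti-Ly6G treatment that may involve either population.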